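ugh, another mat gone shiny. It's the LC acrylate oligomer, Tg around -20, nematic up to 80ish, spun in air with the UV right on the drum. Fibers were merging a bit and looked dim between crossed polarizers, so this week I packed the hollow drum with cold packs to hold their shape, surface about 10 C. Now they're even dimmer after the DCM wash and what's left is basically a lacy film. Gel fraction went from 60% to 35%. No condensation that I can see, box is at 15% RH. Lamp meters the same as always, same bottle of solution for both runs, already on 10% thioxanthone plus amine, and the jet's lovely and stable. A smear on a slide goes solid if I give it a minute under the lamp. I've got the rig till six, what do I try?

Take the cold packs out and run the drum warm, around 50 C. Cooling most likely slowed the cure, and only crosslinking holds these fibers' shape and alignment. At 10 C you're still 30 degrees above Tg, so the oligomer can flow and lose alignment, but it's much more viscous and crosslinks more slowly. The DCM then removes the uncured 65%, leaving dim lace. Oxygen probably explains why you only had 60% to begin with, and the smear doesn't rule that out, since it's far thicker and gets continuous light. Warmth can improve both shape and alignment, probably because faster reaction and weaker oxygen inhibition outweigh the extra flow.

1. Spin a few minutes each at room temperature, about 40 C and about 50 C, since your best temperature may differ. Use an infrared lamp aimed at the drum or sealed warm packs, keeping the box near room temperature. Check the surface with the high voltage off. Stay well below 80, as the initiator and amine lower the clearing point.
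2. Keep the solution and jet settings the same, and leave the UV on for five minutes after each run.
3. Look between crossed polarizers before and after washing. Bright before and dim after means undercure. Dim and merged beforehand means the fibers relaxed before they gelled.
4. Use the best temperature for a longer run, with the UV lamp as close as is safe and aimed where the fibers land. Postcure half in a nitrogen-flushed bag. If that half survives washing much better, oxygen is your remaining limit.

Don't add more thioxanthone. At 10% you have plenty, and the excess can dilute the nematic order and shade the fibers underneath. Wash samples on a frame and exchange the DCM for isopropanol before drying, since swollen fibers can fuse even when reasonably cured. They can dry overnight for gel fractions.

If warming isn't enough by about four, add roughly 5% multifunctional thiol on solids to a small portion and spin it straight away, as it will tolerate air much better but the amine can make it gel quickly. Failing that, next time use a PEO carrier or a washable PVP sheath to hold the shape while it cures.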